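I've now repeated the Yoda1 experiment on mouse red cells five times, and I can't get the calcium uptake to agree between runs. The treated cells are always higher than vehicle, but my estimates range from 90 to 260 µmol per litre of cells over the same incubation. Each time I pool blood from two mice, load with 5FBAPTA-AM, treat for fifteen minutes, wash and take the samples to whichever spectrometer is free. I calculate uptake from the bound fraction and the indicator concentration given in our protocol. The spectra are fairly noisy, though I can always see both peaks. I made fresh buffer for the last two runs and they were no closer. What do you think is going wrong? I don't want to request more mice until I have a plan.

My best bet is that loading varies between runs, so the protocol's indicator concentration misleads you. Add a fluorine reference capillary and calculate bound calcium directly against it, per measured cell volume. Wash away plasma, whose esterases cleave AM esters, and standardise the loading haematocrit.

Next, noise and partial saturation distort integrals. Use one spectrometer at 37 °C, a delay of five T1s, and signal-to-noise above 20 on the smaller peak.

Two peaks may also undercount calcium, though not enough to explain a threefold spread. In human red cells, some calcium complex appears to bind protein, giving a broad peak near 7.3 ppm (free at 0) that vanishes at room temperature. Look for it in a freeze-thaw lysate of your cells at 37 °C and, if present, count it as bound.

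Yoda1 also precipitates and may outlast washing, so dilute it freshly and stop uptake with ice-cold EGTA buffer. Rinse out the EGTA before any lysis.

Before requesting mice, split some surplus blood into three separate loadings and measure each twice. Disagreement between repeat readings implicates acquisition, while differing total indicator implicates loading. If only uptake varies, suspect treatment. If scatter persists, switch to 45Ca.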